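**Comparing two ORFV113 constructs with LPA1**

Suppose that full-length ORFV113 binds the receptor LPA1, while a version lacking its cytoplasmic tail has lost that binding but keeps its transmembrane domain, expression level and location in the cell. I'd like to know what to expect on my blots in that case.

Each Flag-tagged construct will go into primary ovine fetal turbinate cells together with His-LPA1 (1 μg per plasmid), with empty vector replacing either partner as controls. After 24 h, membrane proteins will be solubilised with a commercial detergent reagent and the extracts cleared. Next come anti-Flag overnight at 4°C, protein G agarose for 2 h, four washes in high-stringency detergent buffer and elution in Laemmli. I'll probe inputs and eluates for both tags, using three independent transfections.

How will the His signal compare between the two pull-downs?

Let's follow an LPA1 molecule through the experiment. For 24 h it sits in a membrane alongside one of our two constructs. Both are equally abundant and in the same place, so it meets them about equally often, but it binds only the full-length protein. Then detergent replaces most of its lipid, and it spends a night in the cold.

Could it now come down with the tailless protein simply because both have membrane-spanning segments? They might share a membrane fragment or a mixed micelle. To erase our difference, though, that incidental association would have to recover about as much receptor as real binding does. After solubilisation, clearing and four stringent washes, we would expect a faint band at most. The His-LPA1-only control shows sticking to antibody and beads, while the tailless lane shows any extra contribution from the transmembrane domain.

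Could the receptor instead let go of the full-length protein during the wait or the washes? A weak complex might, but almost all of it would have to dissociate to leave both lanes blank. The cold generally slows dissociation, and nothing here points to an unusually fragile interaction. Some loss would reduce the band without changing the direction of the comparison.

Finally, our receptor meets Laemmli buffer. Seven-transmembrane proteins can aggregate when boiled, so we should warm the samples gently, for example at 37°C for 30 minutes. Any aggregation would affect both pull-downs and would also show in similarly treated inputs.

We should therefore see a clear His-LPA1 band with full-length ORFV113 and little or none with the tailless version, close to the empty-vector background. His inputs should be similar, and both Flag proteins should be recovered comparably, with the truncated one running lower. That pattern would show that the tail is needed for the association.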